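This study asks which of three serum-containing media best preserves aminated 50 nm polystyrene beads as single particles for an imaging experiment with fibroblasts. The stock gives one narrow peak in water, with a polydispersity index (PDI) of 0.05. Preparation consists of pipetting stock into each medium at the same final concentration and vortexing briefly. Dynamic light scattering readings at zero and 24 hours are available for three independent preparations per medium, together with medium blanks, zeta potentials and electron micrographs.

Aggregation of aminated beads can be wrongly attributed to a medium when the suspension has been sonicated in it, because sonication can itself create clusters. That situation calls for an unsonicated control. These suspensions were only pipetted and vortexed, so no extra mixing comparison is needed, and we will compare the media directly.

1. We will take the stock's size distribution in water as the reference for single beads. Its PDI is below about 0.08, which suggests that few aggregates were carried into the media.

2. We will inspect each medium blank to identify peaks from serum components, so that these are not assigned to beads.

3. For every preparation, we will tabulate the main peak diameter, the PDI and any larger peaks. Repeated readings of one cuvette will be averaged, and the independent preparation will be the unit of analysis.

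4. We will accept a starting dispersion if it reproducibly has one main peak near the bead size, allowing for adsorbed protein, and a PDI around 0.2 or lower. Consistent differences in aggregation will be attributed to the media at this bead concentration.

5. We will check those assignments against the micrographs, since scattering exaggerates rare clusters. Mostly single beads with occasional pairs or triplets will count as well dispersed.

6. We will calculate the change in diameter and PDI over 24 hours within each preparation, and report the individual values and their mean for each medium. Zeta potential will be reported as supporting information, since a low charge alone does not establish aggregation.

We will select the medium that starts with an acceptable dispersion and changes least. If none holds the beads apart for the full period, we will examine a shorter exposure or a lower concentration. Suspensions for imaging will be prepared just before use by the existing procedure.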